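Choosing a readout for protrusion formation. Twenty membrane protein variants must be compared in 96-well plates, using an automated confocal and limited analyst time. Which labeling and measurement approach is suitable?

I would use fixed cells with a uniform membrane marker and measure protrusions per 100 µm of cell perimeter automatically. Coexpress GFP-CAAX with each variant, and give the variants a small extracellular tag. Tracing the variants themselves would make poorly trafficked ones look inactive.

Seed roughly 3,000 to 5,000 cells per well in coated glass-bottom plates so that edges stay free. About 24 hours after transfection, fix for 15 minutes in warm 4% formaldehyde, then stain the tag without detergent and add Hoechst. Use three randomized wells per variant across three independent transfections, with empty vector, wild type and a positive control such as myosin X on every plate.

Acquire short stacks at 0.5 µm spacing with a 60x water objective, aiming for 50 to 100 expressing cells per well. In CellProfiler, segment the cell body, enhance thin structures outside it and skeletonize them. Compare variants at matched surface expression, keeping length as a secondary readout. Pilot the controls first, check about 30 cells by hand, then lock the settings. In that pilot, confirm that GFP-CAAX shows the same protrusions as the wild type's tag, out to their tips. Also compare wild type and empty vector before and after fixation, and image live if counts or lengths fall.

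Phalloidin is a simpler label if the protrusions contain actin throughout, while fluorescent WGA avoids cotransfection but also labels neighbors. Check either against the tag, since stains, even DiI, can miss thin induced tubules and make active variants look weak. If protrusions form a dense dorsal carpet, score apical texture instead. Dispense gently and never aspirate wells dry, because plate washers can strip thin projections.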